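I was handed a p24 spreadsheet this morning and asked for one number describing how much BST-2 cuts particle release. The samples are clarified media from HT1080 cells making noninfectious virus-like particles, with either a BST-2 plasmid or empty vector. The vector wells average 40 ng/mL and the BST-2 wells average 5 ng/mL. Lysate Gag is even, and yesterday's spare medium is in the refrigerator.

Writing "eightfold fewer particles" would count free p24 as particles. Most of that 5 ng/mL might be soluble antigen that escapes tethering, so eightfold is probably a floor, and the answer could be 20–40-fold. Labs disagree about this gap, so I need to check ours.

I'll spin equal volumes at 23,000 g for three hours, assay input, pellet and supernatant, and make sure the amounts add up. Then I'll divide vector pellet p24 by BST-2 pellet p24. Until then, I can only claim eightfold less supernatant antigen.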